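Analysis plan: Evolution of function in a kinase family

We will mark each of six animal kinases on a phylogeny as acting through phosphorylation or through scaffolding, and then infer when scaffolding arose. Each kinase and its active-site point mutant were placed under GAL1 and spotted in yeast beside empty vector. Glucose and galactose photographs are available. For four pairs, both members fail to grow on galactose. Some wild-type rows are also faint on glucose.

Most analysts would label those four kinases scaffolds from the galactose images, but induction can make residual mutant activity inhibitory, creating false evolutionary transitions. We will score glucose first, treating it as low expression because GAL1 leaks. Where wild type alone trails vector across independent, density-matched transformants, we will assign catalytic dependence, even if both fail on galactose. Pairs healthy on glucose will be judged on galactose. Pairs that neither plate separates will enter the tree as unknown, pending retesting at adjusted expression. Shared failure will never earn a scaffold label.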